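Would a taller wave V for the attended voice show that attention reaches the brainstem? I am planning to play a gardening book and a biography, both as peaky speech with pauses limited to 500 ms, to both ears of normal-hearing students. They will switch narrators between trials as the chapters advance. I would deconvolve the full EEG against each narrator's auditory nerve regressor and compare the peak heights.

Not with that design. Even your half-second pauses trigger cortical responses that depend on attention, and deconvolution stretches them into a slow shift through zero lag that could masquerade as a taller peak. Also, different material from one narrator can give unequal responses even when nobody is attending.

Play every passage twice, once followed and once ignored, counterbalancing order. Find silences over 490 ms in each narrator's track, and zero the EEG wherever either has one, without closing the gaps. Use that EEG for both deconvolutions, confirm matching baselines before zero lag, and then compare wave V.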